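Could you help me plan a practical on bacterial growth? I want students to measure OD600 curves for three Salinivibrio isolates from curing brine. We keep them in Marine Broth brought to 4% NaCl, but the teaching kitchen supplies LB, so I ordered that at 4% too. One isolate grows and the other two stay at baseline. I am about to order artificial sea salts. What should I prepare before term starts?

Try LB at 8% NaCl before placing the order. A concentration that suits a marine medium can be too low in LB. In Halomonas, more NaCl alone overcomes most such failures. That is not established for Salinivibrio, so check it on your isolates.

1. Make broth with 10 g tryptone and 5 g yeast extract per litre, at 80 g total NaCl. Include 20 g as a fallback and your present 40 g for comparison.
2. Start frozen stocks in all three and in your marine medium, at whichever of 28 °C and 37 °C is nearer their usual temperature. Wait 14 days before rejecting a condition.
3. Follow replicate cultures from OD600 0.05 to stationary phase, each against its own sterile medium.
4. Fit ln(OD600) against time across at least two exponential hours. Choose using that slope and peak density, and check that the timing suits your class.
5. Confirm by subculture, then give the kitchen the full recipe.

An isolate that fails throughout should stay in marine medium. Only a successful addition would identify a missing component.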